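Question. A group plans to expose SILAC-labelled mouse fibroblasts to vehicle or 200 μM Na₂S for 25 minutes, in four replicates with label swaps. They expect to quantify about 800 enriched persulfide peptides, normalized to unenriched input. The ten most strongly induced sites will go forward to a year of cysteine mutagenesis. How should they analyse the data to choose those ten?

Model answer. Choosing the strongest responders presupposes a response, yet the stimulus here is both short and indirect. A stimulus that has to pass through another reaction may end before much reaches its target. Sorting the measurements will still produce a top ten, made of noise.

The extra reaction in this case is oxidation, without which sulfide cannot modify reduced thiols. If nothing is induced, 800 tests at p ≤ 0.05 should still give about 40 chance results, roughly half of them increases. The group could spend its year on arbitrary cysteines.

The danger is real in HEK293, where a brief sulfide pulse can increase scarcely any sites, probably because of this requirement, although polysulfide increases most. Fibroblasts need their own check, since findings conflict: longer treatments, of 1 to 24 hours, raise total persulfidation in several other cell types, and nobody has established why.

The analysis should therefore start with a pilot of the pulse beside 200 μM Na₂S₄ for 30 minutes, both against vehicle. If neither distribution moves, the method needs troubleshooting. If only polysulfide moves it, scattered sulfide hits are possible noise unless they survive multiple-testing correction. The group should then vary sulfide dose and duration or, if susceptible sites are all they want, choose their ten from replicated polysulfide data.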